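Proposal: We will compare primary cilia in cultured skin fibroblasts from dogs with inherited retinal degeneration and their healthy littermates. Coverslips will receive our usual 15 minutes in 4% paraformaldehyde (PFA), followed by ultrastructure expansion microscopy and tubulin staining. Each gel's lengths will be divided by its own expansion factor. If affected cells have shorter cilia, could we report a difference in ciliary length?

Review: Unequal swelling between gels is the natural objection, but individual calibration covers it.

Brief fixation of canine material gave me pause, since lightly stabilised specimens can lose fragile components while their skeletons persist. In dog retina it damages outer segments, probably by leaving their membrane stacks inadequately supported. Those eyecups need 3 hours in 4% PFA and 24 hours in 2%, which improves preservation without detectably compromising expansion.

That failure, however, requires an outer segment. Skin fibroblasts build none, whatever the donor's eye condition, and you are measuring the microtubule shaft itself. Keep your usual 15-minute fixation and proceed as written. A consistent difference across dogs would support the conclusion that affected animals' fibroblasts have shorter cilia under these culture conditions.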